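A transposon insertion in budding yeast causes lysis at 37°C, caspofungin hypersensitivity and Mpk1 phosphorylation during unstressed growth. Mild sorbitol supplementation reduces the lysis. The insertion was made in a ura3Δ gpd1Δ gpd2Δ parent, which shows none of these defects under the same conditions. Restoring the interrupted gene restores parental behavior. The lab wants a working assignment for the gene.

For a thin spherical shell, pressure P exerts a force Pπr², balanced by wall stress σ over an area 2πrh, where r is radius and h is thickness. Thus σ = Pr/(2h), and failure can follow from either an inadequate wall or excessive pressure. When glycerol can accumulate, separating these causes takes Zymolyase kinetics, a glycerol assay and suppression by blocking synthesis.

Here, both GPD1 and GPD2 are already deleted, so the defects arise with glycerol synthesis blocked. The usual reading holds. Assign the gene provisionally to wall biogenesis or maintenance, and proceed to wall composition analysis.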